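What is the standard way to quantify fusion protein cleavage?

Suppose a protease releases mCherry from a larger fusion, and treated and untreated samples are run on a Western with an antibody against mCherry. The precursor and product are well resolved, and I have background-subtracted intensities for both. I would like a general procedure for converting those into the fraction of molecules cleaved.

Best answer: You first need to know whether both species give equal signal per molecule. The tempting formula, P/(P + U) for product P and precursor U, assumes they do. Yet free mCherry can be detected so inefficiently that the answer comes out roughly five to nine times too small. Neither tidy bands nor linear exposure excludes this.

Ideally, include matched amounts of completely cleaved and uncleaved protein on your membrane. Calculate k = P(completely cleaved)/U(uncleaved), then use f = P/(P + kU).

Also blot for the partner on the other side of the cut and calculate its fraction independently. With equal loading, your existing lanes offer another check, 1 − U(treated)/U(untreated), although this is noisy at low cleavage and counts degradation too.

Finally, verify with something that involves no transfer. For a fluorescent pair, use FRET loss scaled between intact and completely cleaved controls.

The evidence is sparse and the cause unproven, so your own k matters more than any quoted factor. Without these checks, describe the ratio as a share of signal that may greatly understate cleavage.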